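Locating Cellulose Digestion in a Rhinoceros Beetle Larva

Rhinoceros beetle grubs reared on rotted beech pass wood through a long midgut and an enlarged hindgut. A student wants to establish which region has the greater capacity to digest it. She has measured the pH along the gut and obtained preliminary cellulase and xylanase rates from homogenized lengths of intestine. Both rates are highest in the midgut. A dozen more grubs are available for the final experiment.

Only enzymes that reach a wood particle can attack it. In the midgut, the peritrophic membrane keeps particles away from the epithelium, whose enzymes probably finish off soluble fragments. That tissue can hold as much as four fifths of the region's activity, whereas hindgut activity is mostly luminal. Homogenizing everything together can therefore put the wrong region first, and no normalization repairs the error. The essential step is to separate contents from wall before disrupting either.

Weigh the grubs and cut each gut into midgut, anterior hindgut, and posterior hindgut. Give each piece its own dish of cold buffer at its luminal pH, using about 100 µL, or more for large segments. Slit it lengthwise, including the midgut's peritrophic membrane, and rinse gently without scraping. Put the fluid and every particle in one tube and the wall in another.

Sonicate or bead beat the samples, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatants. Wash each pellet with protease inhibitor solution, extract it with mild lysis detergent for 10 minutes on ice, and clarify again. Skipping this extraction can lose about half of a compartment's luminal activity. Assay both extracts at the regional pH against matching blanks.

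For each extract, calculate activity per gram as (µmol reducing sugar per minute) × (extract volume / assayed volume) / (body mass). Add the two extracts, then compare the midgut lumen with the summed hindgut lumens within each replicate. Report walls and individual compartments too, since a hindgut lead may depend on the summing.

Process intact segments from extra grubs as a recovery check. Wall plus lumen should roughly match them, and a shortfall suggests handling losses.

Evidence for reversed rankings is limited, and some insects have mainly luminal midgut cellulase. Calculate lumen / (lumen + wall) for each region. If the shares are similar, whole segments rank adequately. Either result describes capacity, since actual digestion also depends on retention time.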